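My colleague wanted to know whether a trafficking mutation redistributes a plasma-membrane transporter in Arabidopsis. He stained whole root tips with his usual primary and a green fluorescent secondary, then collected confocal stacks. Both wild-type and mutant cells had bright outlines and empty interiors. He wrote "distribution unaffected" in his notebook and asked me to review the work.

Protein in transit can be too sparse for a conjugated secondary, even when poor delivery still lights up the membrane. His empty wild-type interiors therefore leave no loss to see. I advised restaining with biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. He should find conditions that reveal wild-type interiors before the reaction plateaus, apply them to both genotypes, and confirm that the signal drops in transporter-null roots. Interiors can then be ranked as stronger or weaker, while his original stain serves for the membrane.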